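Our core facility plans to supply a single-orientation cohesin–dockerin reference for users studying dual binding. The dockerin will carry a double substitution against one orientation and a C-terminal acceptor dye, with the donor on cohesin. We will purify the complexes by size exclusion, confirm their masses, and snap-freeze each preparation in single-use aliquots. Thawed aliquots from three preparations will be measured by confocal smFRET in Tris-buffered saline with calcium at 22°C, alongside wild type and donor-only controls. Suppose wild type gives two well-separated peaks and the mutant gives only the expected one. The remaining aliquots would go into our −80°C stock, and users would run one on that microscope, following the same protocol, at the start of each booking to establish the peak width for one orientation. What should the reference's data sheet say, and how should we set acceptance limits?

The results you describe would support the use you have in mind. A single peak could conceal two orientations if the dyes were poorly placed, but two well-separated wild-type peaks show that your labelling distinguishes them. Rapid averaging is also unlikely, because flipping requires this tight complex to dissociate, and an averaged peak should fall between the wild-type positions. A small minority orientation could escape detection, though it should barely affect the fitted width of the main peak.

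Freezing damage, calcium loss and dissociation at picomolar concentrations would matter if users handled the material differently from you. However, you are qualifying thawed aliquots in the same buffer, at the same temperature and on the same microscope, so those effects are already included. Width also depends on photon counts and burst selection, which the shared protocol should hold steady. Slow deterioration at −80°C remains possible, but I would expect it to be minor and visible in the booking runs.

Go ahead as planned. The data sheet should read, "Cohesin–dockerin reference showing one detectable binding orientation by smFRET under the stated conditions, for establishing single-orientation peak width on this microscope." List the substitutions, dyes and positions, confirmed masses, lot and freezing date, single-use handling, buffer, temperature, laser powers, burst criteria and correction factors, and show the mutant, wild-type and donor-only histograms. Report the peak centre and fitted width together, since shot-noise broadening varies with FRET efficiency. Set acceptance limits for each at the mean plus or minus three standard deviations of your qualification runs, treating each aliquot as one observation and specifying the same burst count for users. With three preparations, those limits will be approximate, so state how many runs they rest on. A user whose aliquot passes can adopt that session's width, while a failure calls for a second aliquot and, if repeated, staff attention.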